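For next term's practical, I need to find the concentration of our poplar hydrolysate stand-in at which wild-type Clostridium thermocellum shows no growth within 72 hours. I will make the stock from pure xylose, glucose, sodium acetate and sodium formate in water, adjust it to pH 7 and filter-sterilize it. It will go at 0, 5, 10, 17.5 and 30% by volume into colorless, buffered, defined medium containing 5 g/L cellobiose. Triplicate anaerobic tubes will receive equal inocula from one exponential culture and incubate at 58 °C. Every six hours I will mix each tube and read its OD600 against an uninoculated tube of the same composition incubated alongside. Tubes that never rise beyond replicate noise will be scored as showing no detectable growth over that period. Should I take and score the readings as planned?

Sugars held at 58 °C for three days can brown, especially xylose in a medium containing phosphate and amino compounds, and the color would deepen with dose. That could imitate growth against a water blank. Your blanks, however, have the same composition and spend the same time in the incubator, so they will darken alongside the cultures. Browning also absorbs only weakly at 600 nm, and filtering the stock avoids the much greater discoloration from autoclaving.

Could real growth be missed? The stand-in has no lignin or particles to obscure the cells, and cellobiose is soluble, so there is no solid substrate for them to cling to. Mixing deals with settling. Cultures can lyse after their sugar runs out, but a whole rise and fall is very unlikely to fit between readings six hours apart. Even if the largest addition dilutes the cellobiose to 3.5 g/L, that is ample for obvious turbidity.

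The tubes might also fail for a reason you did not intend. Neutralizing the stock and buffering the medium take care of an initial pH shock, and the 0% tubes will expose a poor inoculum. They won't expose oxygen carried in with the stock, but air-saturated water at 30% contributes less than 0.1 mM, which is small beside the millimolar reductant usual in such media. Ordinary anaerobic handling of the stock covers that. Sodium and osmotic stress will rise with dose, but those are properties of the mixture you are testing.

A very long lag would look the same as complete inhibition, yet your score claims only that no growth was detectable within 72 hours, which is what the practical needs. I am confident in that readout, though I can't predict where growth will stop, and it may persist even at 30%. Take and score the readings as planned, and report the lowest tested concentration at which all three tubes stay flat, recognizing that the true threshold lies between it and the next one down.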